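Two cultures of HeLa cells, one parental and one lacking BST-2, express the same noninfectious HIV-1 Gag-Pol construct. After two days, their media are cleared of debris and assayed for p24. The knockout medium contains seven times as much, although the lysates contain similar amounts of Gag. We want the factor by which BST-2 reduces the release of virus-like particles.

Each reading T combines particle antigen P with free antigen S, so T = P + S. Tethering lowers P but need not lower S. Most parental p24 may therefore be non-pelletable, which compresses the ratio of readings.

Define f = P/T. Then P = fT, and dividing knockout by parental gives:

Pellet ratio = 7 × f(knockout) / f(parental).

Seven is correct when the fractions match. If restriction lowers f, seven is too small, making it a probable lower bound. A five- to eightfold difference in medium can conceal roughly twenty- to fortyfold in pellets. Not every laboratory finds such a gap, so measure both fractions.

Reserve some input, centrifuge equal volumes for three hours at 23,000 g, and assay input, pellet and supernatant. Convert to amounts and verify T = P + S, because pellet loss can mimic restriction. Report the pellet ratio adjusted for cellular Gag. Confirm it on a blot of serially diluted knockout pellet, checking Gag processing too. This ratio reflects particle numbers provided that Gag per particle is comparable.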